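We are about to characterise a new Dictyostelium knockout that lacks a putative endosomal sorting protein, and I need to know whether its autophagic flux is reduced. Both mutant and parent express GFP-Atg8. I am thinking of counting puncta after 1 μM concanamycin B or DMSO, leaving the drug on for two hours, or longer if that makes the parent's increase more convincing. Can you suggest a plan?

Your two-hour exposure stands out. It clearly blocks flux, but also mildly changes puncta in Dictyostelium atg1 knockouts, which cannot make autophagosomes. Your parent strain cannot reveal such a response.

Pilot several times in the parent and a GFP-Atg8 atg1 knockout, repeating independently. Compare their drug-minus-DMSO changes, seeking measurable parental accumulation before the null responds. Start at 1.5 hours, a workable compromise that may still affect the null. Alternatively, use one hour of EDTA-free protease inhibitors at 2.5 times the recommended concentration. Then test your mutant, without lengthening treatment for a bigger signal.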